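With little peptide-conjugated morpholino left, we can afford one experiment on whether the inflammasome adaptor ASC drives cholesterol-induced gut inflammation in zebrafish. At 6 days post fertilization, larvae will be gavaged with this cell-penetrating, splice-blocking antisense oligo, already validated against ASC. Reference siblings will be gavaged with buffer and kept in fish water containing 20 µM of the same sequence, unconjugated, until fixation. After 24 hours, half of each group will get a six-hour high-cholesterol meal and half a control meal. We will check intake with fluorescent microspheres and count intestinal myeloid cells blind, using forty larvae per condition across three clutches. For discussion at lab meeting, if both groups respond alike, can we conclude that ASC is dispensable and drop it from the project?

Similar responses would count against ASC only if the reference larvae still have normal ASC, and they are being bathed in an active antisense sequence. Unconjugated morpholinos cross membranes poorly, which makes the bath look inert. But by six days larvae have an open gut and swallow the surrounding water, and their intestinal cells, particularly the lysosome-rich enterocytes, avidly take up luminal macromolecules. At 20 µM for more than a day, with further swallowing during feeding, even inefficient escape from endosomes could alter splicing. The tissue most exposed is the very one that meets the cholesterol. Both groups could thus be knocked down and look alike precisely because ASC matters.

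The control meals help only partly. If neither group responded to cholesterol, I could not distinguish shared knockdown from a failed challenge. If both responded modestly, I would have no intact response to show how much had been lost.

The conjugated oligo could also fall short. It is validated, but a single gavage may clear from the gut, and blocking splicing does not remove existing protein within any guaranteed time. That matters for a negative result, although the prior validation makes it my lesser worry.

Only one group receives the peptide, which could irritate the gut or reduce feeding. However, irritation should show in that group's control-meal counts, and the microspheres will reveal unequal intake. Both groups undergo gavage, so handling is matched, and blind counts of forty larvae across three clutches should detect a large effect.

My message for lab meeting is no, this design would not justify dropping ASC. I cannot say how much knockdown the bath would cause, but the risk is too plausible for your only experiment. Keep the buffer-gavaged siblings in plain fish water, and check ASC splicing by RT-PCR in dissected guts from a few larvae per group. Neither step needs much, if any, extra conjugate, and an equally strong cholesterol response would then be meaningful evidence.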